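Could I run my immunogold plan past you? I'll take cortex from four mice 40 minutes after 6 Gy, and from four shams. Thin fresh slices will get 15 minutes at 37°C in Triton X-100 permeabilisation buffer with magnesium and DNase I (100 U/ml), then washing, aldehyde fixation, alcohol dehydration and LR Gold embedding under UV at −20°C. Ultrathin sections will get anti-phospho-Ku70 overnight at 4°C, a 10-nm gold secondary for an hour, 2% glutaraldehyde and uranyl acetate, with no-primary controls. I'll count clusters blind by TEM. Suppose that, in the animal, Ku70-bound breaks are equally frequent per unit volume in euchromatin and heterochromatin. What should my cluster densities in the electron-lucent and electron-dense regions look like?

You will probably see fewer clusters per unit area in the electron-lucent regions than in the dense ones, even though the breaks were equally frequent in the animal.

What worries me is the step before fixation. Would Ku stay put through 15 minutes of Triton and DNase at 37°C? DNase I attacks open chromatin first, and 100 U/ml with magnesium is enough for substantial digestion. Ku is a ring threaded onto DNA ends, so with nothing crosslinked, it can leave with the fragments during washing. Compact heterochromatin resists digestion better and should keep more of its Ku. I can't predict the size of the bias, but it could make repair look almost confined to heterochromatin.

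Your controls won't expose this. Shams have few breaks to lose, omitting the primary only measures background, and blind counting cannot recover extracted protein.

I'd fix the tissue immediately, ideally by perfusion, and omit the Triton and DNase, since sectioning already exposes epitopes. Prepared that way, the two compartments should give much closer densities above sham.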